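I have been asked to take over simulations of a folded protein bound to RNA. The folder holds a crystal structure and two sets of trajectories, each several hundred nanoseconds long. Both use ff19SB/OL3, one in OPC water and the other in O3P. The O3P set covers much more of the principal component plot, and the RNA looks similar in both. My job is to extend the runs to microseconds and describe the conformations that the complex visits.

Extending the set that explores more is tempting, but what is actually moving? Polarizable O3P with ff19SB/OL3 can disorganize a protein within hundreds of nanoseconds, starting at long loops, termini and metal sites. An unraveling tail would spread out that plot too, and normal RNA tells me little about its partner.

I'll calculate protein and RNA RMSD separately. A high, broad protein distribution would worry me, whereas a narrow, shifted one could be relaxation. Then I'll inspect the component loadings, per-residue fluctuations and metal distances, and watch the mobile regions. The evidence against O3P comes from few complexes, so I need to look for myself.

Production should use fixed-charge water. Can I simply continue in OPC? Only with checks, because it can disrupt interfaces and intricate RNA folds over microseconds, even after a quiet first 500 ns. I'll run about four 500 ns replicas each of ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E, with matching ions and restrained structural metals. When I extend them, I'll keep tracking interface and RNA tertiary contacts to the last frame.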